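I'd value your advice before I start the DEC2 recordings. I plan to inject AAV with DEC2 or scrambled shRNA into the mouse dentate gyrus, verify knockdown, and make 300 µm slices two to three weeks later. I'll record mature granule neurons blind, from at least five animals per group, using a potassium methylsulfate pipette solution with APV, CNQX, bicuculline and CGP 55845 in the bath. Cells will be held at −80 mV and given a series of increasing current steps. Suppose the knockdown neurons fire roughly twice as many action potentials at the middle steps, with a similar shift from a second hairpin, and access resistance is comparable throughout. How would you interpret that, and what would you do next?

If the conclusion that DEC2 restrains excitability proved wrong despite these controls, the cause would have to be something shared by both hairpins and absent from the scrambled group. A common off-target transcript is unlikely if their seed sequences differ. Synaptic input is largely blocked, holding at −80 mV equalises the starting voltage, and access resistance is matched.

One remaining route is a change in which cells get recorded. AAV and heavy shRNA expression can injure dentate neurons, and small or immature granule cells have high input resistance and fire with less current. However, doubling the spike count this way would probably need an evident shift in capacitance, input resistance or morphology, produced by both hairpins but not by a scrambled virus at matched titre. With mature cells recorded blind, that is unlikely, and the existing traces can reveal it.

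Another route is drift after break-in, since input resistance and afterhyperpolarisations can change during dialysis with methylsulfate. Both groups receive the same solution, so this would require a systematic difference in recording times, which blinding makes improbable.

The result is therefore best read as showing that DEC2 normally limits the intrinsic excitability of mature granule neurons, with knockdown shifting the firing curve towards lower currents. It does not yet identify a channel or show direct transcriptional control.

The next step is to extract rheobase, input resistance, capacitance, threshold, spike upstroke and afterhyperpolarisation from the same recordings. Higher input resistance at unchanged capacitance would point to leak or inward rectifier potassium channels, whereas a lower threshold and faster upstroke would point to sodium channels. Voltage clamp of the implicated current and expression profiling of transduced tissue can then identify candidates, followed by promoter binding assays. Rescue with shRNA-resistant DEC2 would complete the case for specificity.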